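In fresh, zinc-rich leaves, microbeam XANES spectra on and off zinc hotspots can differ less than expected, while hotspots and ground bulk leaf point to different dominant ligands. Hotspots can resemble zinc histidine while the bulk is closer to zinc malate. Similarity among microbeam points does not establish uniform speciation. Your best bet is to treat those points as local and use a bulk spectrum for whole-leaf claims.

This is not a like-for-like comparison, because it sets intact tissue at one beamline against ground tissue at another. Clean microbeam spectra need enough metal, so one possible explanation is that usable off-hotspot points are still moderately enriched and miss a dilute, malate-like pool. Alternatively, grinding may move zinc onto organic acids and create the difference. Drying, beam damage or an energy offset could also contribute.

The pattern is known in spinach grown in smelter-contaminated soil, with roughly 1,400 mg zinc per kg of dry leaf. Check before relying on it for other plants, metals or loadings. In radish leaves, even the bulk looks mainly histidine-like. Microbeam spectra remain the right tool for local speciation, and can represent a tissue when they cover the pools holding most of its metal.

To see what your points cover, place each on the fluorescence map's intensity histogram, allowing for thickness. Estimate w, the share of metal in the sampled intensity range, by dividing those pixels' background-subtracted counts by the total for a representative map. If a species has fraction f in that range, its whole-tissue fraction lies between w × f and w × f + 1 − w.

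Calibrate all spectra against zinc foil, compare successive scans for damage, and fit with the same standards. Zinc histidine has a lower, broader white line than zinc malate and an edge only about 1 eV lower, so small calibration errors matter.

Grinding fresh tissue is a workable way to get a bulk spectrum, but has not been shown to give a truer answer than the microbeam. If your conclusion depends on the dominant ligand of the whole leaf, measure hotspots, off-hotspot points and a broad intact area at one beamline, then grind that tissue and remeasure. An intact broad spectrum that no mixture of the points reproduces indicates a missed pool, a change after grinding indicates a preparation artifact, and agreement throughout supports treating the points as representative.

For a missed pool, first try counting longer or summing many weak spectra. For a grinding artifact, first try a broad beam on intact tissue.

By default, report microbeam results with their relative zinc loading, and base whole-leaf claims on a bulk spectrum interpreted with the same standards and calibration.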